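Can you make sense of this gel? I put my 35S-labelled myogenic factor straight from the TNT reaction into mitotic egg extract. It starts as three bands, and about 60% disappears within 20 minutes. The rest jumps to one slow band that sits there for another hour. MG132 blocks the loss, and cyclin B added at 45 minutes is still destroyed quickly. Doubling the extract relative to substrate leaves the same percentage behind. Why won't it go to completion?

Most likely the remaining 40% is a hyperphosphorylated form that the degradation machinery can't recognise, and the TNT reaction has helped it get there. Cyclin B shows that the proteasome still works, and the unchanged percentage with more extract argues against saturation.

Reticulocyte lysate can phosphorylate what it makes, so your three bands may be phosphoforms. If intermediate phosphorylation triggers destruction but hyperphosphorylation protects, every molecule faces a race, and those arriving with phosphates have a head start towards escape. Doubling the extract would leave that split unchanged.

Start by treating part of the TNT product with alkaline phosphatase on agarose beads for 30 minutes at 37°C, beside untreated and plain-bead portions. Soluble enzyme would carry over and disturb the extract. Titrate the beads until the bands collapse to the fastest one. Pass each portion through a desalting spin column (about 6 kDa cutoff, in 20 mM Tris-HCl, pH 7.5) to remove beads and free label. Then chase 2 µL of each in 18 µL of the same extract, with similar counts, taking points at 0, 2, 5, 10, 20 and 60 minutes.

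If treated protein reaches the top band later and is degraded more completely, pretreat routinely. Some may still escape, since the race continues in the extract. If the samples behave alike, skip the treatment.

Confirm that the slow band is a phosphoform by treating an IP with lambda phosphatase. To test protection, generate it in extract with 1 µM microcystin, then dilute tenfold into fresh extract with or without microcystin. It should persist with the inhibitor, but shift down and be degraded without it. I'd then mutate the Ser-Pro and Thr-Pro sites. That is cleaner than inhibiting Cdk1, which ends mitosis. Protection in extract doesn't establish that it happens in cells.

The other real possibility is protection by binding, since DNA can stabilise factors such as MyoD, and your TNT reaction brings plasmid along. Treat it with nuclease or translate from mRNA to test that. If the input bands resist phosphatase, suspect internal starts, which could remove an N-terminal degron, and improve the Kozak context.

For now, quantify all the forms together and report the rate and plateau separately, since a single half-life would misdescribe this curve.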